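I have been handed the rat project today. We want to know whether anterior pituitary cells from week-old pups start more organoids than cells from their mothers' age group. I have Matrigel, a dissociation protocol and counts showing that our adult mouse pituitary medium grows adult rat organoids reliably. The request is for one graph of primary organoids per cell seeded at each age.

My first thought was to feed everything our usual medium. But that recipe was tuned on adults, and in mice it suppresses neonatal outgrowth. If rats behave similarly, I could erase a large age difference.

So I will split at least three independent preparations per age between complete medium and a lean version containing only our supplemented base, RSPO1, EGF, SB202190 and cholera toxin at our normal doses. Each dome gets 10,000 cells, with identical feeding and counting before passage.

The lean medium will be my main age comparison, provided it lifts pup yield without lowering adult yield. Losing adult organoids would flatter the pups. I will test the age-by-medium interaction with preparation as a random effect, also express yield per SOX2-positive cell seeded, and confirm that the organoids are SOX2-positive and hormone-negative.

This recipe has limited support even in mice, so I must verify it in rats. If it disappoints, I will drop factors individually, watch for rises and falls, and test the necessary ones together at both ages.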